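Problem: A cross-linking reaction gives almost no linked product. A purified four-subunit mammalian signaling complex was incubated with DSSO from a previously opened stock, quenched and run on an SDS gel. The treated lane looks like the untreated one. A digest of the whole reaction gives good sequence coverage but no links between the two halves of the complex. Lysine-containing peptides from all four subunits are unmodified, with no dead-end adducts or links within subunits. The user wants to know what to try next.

Repeat the reaction with fresh DSSO in an amine-free buffer. Let the vial reach room temperature before opening it, dissolve the reagent in anhydrous DMSO, and use it immediately. If the protein is in Tris or glycine, exchange it into HEPES at about pH 7.5 first. Moisture destroys the reactive esters, and buffer amines compete for them.

A shortage of links between two halves does not always mean that the chemistry failed. When their contact is small or has no suitable lysines, DSSO can react well elsewhere and leave that contact unbridged. Such a complex may even split on a native gel while staying assembled in solution, and it deserves a size-exclusion run before being rejected.

That explanation requires modified protein, however. Here the lysines are untouched throughout the complex. An unfavorable interface could not prevent dead-end adducts from forming on every exposed surface, so this is an ordinary failed reaction. Try a short series of reagent concentrations, and confirm that modified peptides appear before committing the remaining protein.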